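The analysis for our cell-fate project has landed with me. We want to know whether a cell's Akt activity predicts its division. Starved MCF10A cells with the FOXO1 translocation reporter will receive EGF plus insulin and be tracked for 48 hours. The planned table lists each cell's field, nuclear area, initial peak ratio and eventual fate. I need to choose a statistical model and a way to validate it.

Before choosing, I should ask what the predictor measures. It's a surrogate, sampled when a stimulus has just set many processes going. If others leak into it at that stage, a regression can't tell me whose contribution carries the association, however well it validates.

The initial peak is such a mixture. With these cells and factors, the reporter needs about an hour to become specific for Akt, probably because other kinases share in the early export. The peak overstates Akt, so I could credit it with another pathway's effect, or blur a real relationship.

I'll replace that column first. We need unstimulated controls, and stimulated ones pretreated with vehicle or either of two distinct Akt inhibitors. Inhibited cells should give a brief rise followed by suppression, and my window must lie where both drugs have removed the response. Since strong stimulation can also bunch traces at a ceiling for 4-8 hours, I'll use each cell's median ratio over 8.5-40 hours, cutting dividing cells' traces about 75 minutes before the mitotic drop. Then I can fit a logistic regression of fate on that median and test it on a separate experiment.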